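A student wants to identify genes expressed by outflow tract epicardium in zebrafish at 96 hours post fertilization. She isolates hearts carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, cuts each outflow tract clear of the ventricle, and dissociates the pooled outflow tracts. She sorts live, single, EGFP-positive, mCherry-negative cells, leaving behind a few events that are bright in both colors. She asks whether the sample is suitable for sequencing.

**1. What would a hasty verdict of "regionally biased" get wrong?**

It would assume that ventricular cells were there to be lost. In whole hearts with these reporters at this age, some ventricular epicardial cells are dimly red. Excluding mCherry then removes them and probably leaves too large a share of outflow tract cells. In that setting, double positives should be located by imaging and retained if epicardial.

**2. Which fact settles her case?**

She dissociated only outflow tracts, which are also the subject of her question. The ventricle was gone before sorting began, so her gate cannot alter the balance between the two regions. The few bright dual-color events can be discarded as likely doublets or contamination.

**3. How should she proceed?**

She should keep her gate and complete the routine checks. These are to verify thresholds against nonfluorescent and single-color controls, confirm enrichment of postnb, wt1a and aldh1a2, and confirm that sarcomeric transcripts are scarce compared with cardiomyocytes. She can then sequence the sample and report it as outflow tract epicardium.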